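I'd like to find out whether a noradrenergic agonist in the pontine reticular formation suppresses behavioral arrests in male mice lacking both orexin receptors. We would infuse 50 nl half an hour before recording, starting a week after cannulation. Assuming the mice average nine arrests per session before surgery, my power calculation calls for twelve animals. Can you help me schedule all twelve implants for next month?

Schedule only four to six for now. In this preparation, the cannula plus a vehicle infusion can nearly erase arrests, for reasons still unknown, so nine per session is an unsafe basis for your calculation.

Count arrests in those mice before surgery, once healed but uninfused, and following vehicle, preferably twice each. Then redo the calculation using the vehicle rate, which is what your agonist must be compared with. Implant the remaining animals if that rate is high and stable. If it stays near zero, test suppression through a different route.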